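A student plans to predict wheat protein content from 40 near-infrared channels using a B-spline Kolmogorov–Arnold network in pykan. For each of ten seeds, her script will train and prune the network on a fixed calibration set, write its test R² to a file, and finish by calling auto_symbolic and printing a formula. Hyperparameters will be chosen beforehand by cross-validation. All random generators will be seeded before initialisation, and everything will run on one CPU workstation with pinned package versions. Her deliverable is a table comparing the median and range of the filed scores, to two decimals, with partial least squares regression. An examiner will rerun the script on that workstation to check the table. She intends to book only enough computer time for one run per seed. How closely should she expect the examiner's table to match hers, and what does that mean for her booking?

The examiner will be repeating the same ten calculations, which is different from drawing ten new seeds. Networks started from different seeds may score quite differently, and pruning can widen the gaps, but that variation is what her range reports. The question is whether a given seed will return the same score twice.

Consider what could change between runs. Random initialisation is covered because every generator is seeded beforehand. The calibration set is fixed, and the hyperparameters are already chosen, so neither a new split nor a new search can intervene. Differences between processors, library versions and GPU routines are excluded by using one CPU workstation with pinned packages.

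The symbolic step looks more worrying, since auto_symbolic chooses among candidate functions that may fit almost equally well, and substituting them for splines changes the predictions. But notice the order of operations. Each score is written before that call, and the table uses only those scores. Provided each run is seeded afresh as planned, even a different printed formula would leave the table untouched.

That leaves the arithmetic itself. Threaded calculations, and the least squares solver that pykan uses to fit spline coefficients, need not return identical final digits every time. Such differences begin far below two decimals, although training could amplify them enough to tip a borderline pruning decision. The range would be more exposed than the median, because one seed can move an endpoint. This is a reason to stop short of promising identical digits, but repeating all ten runs would do nothing to remove it. Partial least squares, with fixed data and a fixed number of components, should reproduce without difficulty.

She should therefore expect the examiner's table to match hers to the two decimals reported. I am fairly confident of that, and she should go ahead and book one run per seed.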